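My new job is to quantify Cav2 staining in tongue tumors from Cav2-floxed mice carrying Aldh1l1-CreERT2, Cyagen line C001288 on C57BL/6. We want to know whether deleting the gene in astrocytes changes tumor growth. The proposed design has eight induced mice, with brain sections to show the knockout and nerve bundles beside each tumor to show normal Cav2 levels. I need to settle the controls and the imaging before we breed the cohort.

Those bundles cannot be my normal reference. With this very line and gene, Cav2 staining can drop in tongue nerves. Recombination in Schwann cells is the likely cause, although deletion in other glia might also lower staining by leaving tumors smaller or nerves sparser. Either way, I should expect a detectable drop without counting on its size or on complete loss.

The biggest change, then, is to the breeding. I need Cre-negative floxed littermates that get the same tamoxifen and the same tumor procedure. Their nerves will supply the baseline.

I also must not find nerves by their Cav2 signal, or I will skip the bundles that have lost the most. I'll outline them with an independent marker, measure background-subtracted Cav2 within the glial area, and take one average per mouse.

What if tumor growth differs? Astrocytes, ganglionic glia, Schwann cells and even liver would all be candidates, and this cross cannot separate them. I'll request the littermates today and describe any growth phenotype as an effect of deletion in Aldh1l1-expressing cells.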